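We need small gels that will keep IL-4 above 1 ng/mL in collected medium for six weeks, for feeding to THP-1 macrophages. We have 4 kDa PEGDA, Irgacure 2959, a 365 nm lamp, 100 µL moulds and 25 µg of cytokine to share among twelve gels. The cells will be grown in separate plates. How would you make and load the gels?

People usually ask first whether the ultraviolet light will hurt the cells, but yours will never be under the lamp.

I would look instead at how little cargo you have, given that its carrier is formed by an aggressive reaction. Side reactions that claim a few micrograms go unnoticed in methods developed with milligrams of model protein. When only micrograms are present, the same toll can be the entire dose.

Divided among your moulds, the IL-4 would be at about 20 µg/mL. A ten-minute cure with 0.5% initiator leaves under 2% of such a load detectably released, probably because radicals alter the protein or link it to the polymer. You would spend the whole vial on nearly inert gels.

Make the gels first and let the cytokine diffuse in afterwards. You will also need 3-sulfopropyl acrylate potassium salt (SPAK), whose negative groups retain positively charged IL-4. Without it, output falls steeply within days.

Dissolve 0.5% w/v Irgacure in PBS at 70 °C in the dark, cool, and add 10% PEGDA and 5% SPAK. Cure for ten minutes with oxygen excluded. Wash each gel in 5 mL PBS at 37 °C for five days, sterilise, and rinse three times. Give each 24 hours at 37 °C in 500 µL of IL-4 at 2 µg/mL, which uses 12 µg altogether. Move them into 2 mL of serum-containing medium each, and assay every collection against your six-week target.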